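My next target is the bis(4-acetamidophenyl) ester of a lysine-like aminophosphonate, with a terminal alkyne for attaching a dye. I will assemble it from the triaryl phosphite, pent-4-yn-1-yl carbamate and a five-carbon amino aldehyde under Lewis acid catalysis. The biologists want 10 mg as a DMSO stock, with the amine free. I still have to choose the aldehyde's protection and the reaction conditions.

One end of this chain is a nucleophile and the other an electrophile, spaced to make a six-membered ring. Reactions within a molecule tend to outrun reactions between molecules at that spacing, so any disguise has to stay complete for as long as the catalyst is present.

A single Boc lets aminopentanal cyclise. My instinct would be to add another, but that gives 5% or less, perhaps because the Lewis acid strips one away. I'd probably conclude, wrongly, that the substituted phosphite was useless. Phthalimide only postpones the difficulty, since hydrazine can cleave the phosphonate esters.

I'll carry the nitrogen as an azide. Lysine condensations with 5-azidopentanal give about 60–70%, alkynyl carbamate included, though examples are few. I'll make it by Dess-Martin oxidation of the azido alcohol, first washing out all inorganic azide. Given the explosion risk, I'll work on a small scale behind a shield and distil nothing.

The catalyst is something I have to know rather than deduce. Copper triflate in dichloromethane is for triphenyl phosphite, whereas my acetamidophenyl phosphite needs boron trifluoride etherate in acetonitrile. After condensation I'll reduce a trial portion with polymer-supported triphenylphosphine in wet THF for about 72 hours. Infrared should show the azide gone, and NMR should show both esters intact, before I commit the remainder.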